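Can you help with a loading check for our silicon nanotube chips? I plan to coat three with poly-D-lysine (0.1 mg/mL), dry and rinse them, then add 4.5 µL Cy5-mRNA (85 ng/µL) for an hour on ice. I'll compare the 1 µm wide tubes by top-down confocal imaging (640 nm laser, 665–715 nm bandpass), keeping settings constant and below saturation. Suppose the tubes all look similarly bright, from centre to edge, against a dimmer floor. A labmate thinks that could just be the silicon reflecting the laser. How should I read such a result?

My first question is whether reflected light could reach the detector. Silicon reflects roughly a third of red light, so your labmate's idea has a physical basis. But the detection band begins 25 nm beyond the laser line, and a suitable bandpass typically suppresses that line by five or six orders of magnitude, with further rejection from the dichroic. Meanwhile, you are applying about 380 ng of labelled mRNA to a positively charged surface, which should give ample Cy5 signal at modest laser power. Reflection would have to leak through strongly enough to rival that, which seems unlikely with working filters. The flat floor is also a good mirror, so I would expect leakage to light it up when it is in focus. A coated chip without mRNA, imaged at the same settings, would settle the disagreement cheaply.

I would be more careful about what the contrast with the floor means. Looking down a tube, the microscope collects fluorescence from a length of vertical wall, so even a uniform coating can look brighter there. Dye very close to flat silicon can also be dimmed by quenching and interference. These effects could account for much of the contrast, but both still require Cy5 to be present, and they should be similar among identical tubes. They therefore leave the tube-to-tube comparison intact. At 1 µm wide, though, the inner and outer wall surfaces will not be cleanly resolved.

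I would read the result as real Cy5-mRNA fluorescence, showing that the tubes are loaded fairly evenly from centre to edge, provided unbound solution has been removed and the focal height is consistent. That is a successful loading check. I would describe the mRNA as associated with the tubes, without using these images to claim how much is inside them or to calculate enrichment over the floor.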